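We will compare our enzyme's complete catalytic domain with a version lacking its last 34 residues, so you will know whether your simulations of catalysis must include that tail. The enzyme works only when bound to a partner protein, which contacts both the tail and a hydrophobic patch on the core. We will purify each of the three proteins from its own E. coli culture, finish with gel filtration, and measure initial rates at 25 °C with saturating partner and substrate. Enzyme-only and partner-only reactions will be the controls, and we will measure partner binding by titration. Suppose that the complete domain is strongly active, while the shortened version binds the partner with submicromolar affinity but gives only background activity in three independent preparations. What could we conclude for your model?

The tempting reading is that binding survives while activity disappears, so the tail must take part in catalysis. Weaker association is certainly an unlikely explanation. With a dissociation constant below one micromolar, ten micromolar free partner would give over ninety percent occupancy, and we are working at saturation. A failed assay or an unlucky batch is also implausible, since the complete domain works and three shortened preparations agree.

But does binding show that the shortened core is properly folded? Each enzyme is made without its partner, so its hydrophobic patch lacks its normal cover throughout expression and purification. The tail touches the same partner and could plausibly shield that patch or stabilise the free domain. Without it, the core risks settling into an inactive conformation or small soluble oligomers. A hydrophobic surface can still bind tightly when the active site is distorted, and gel filtration removes large aggregates without reliably separating correctly folded monomers from subtly misfolded ones.

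Adding excess partner afterwards need not repair this. Saturation shifts an equilibrium, but a trapped protein may not rearrange during an assay at 25 °C. All three preparations would share that history, and neither single-protein control would reveal it. A tail needed only to reach the active state would then look exactly like one needed during turnover. Simulations starting from an assembled, folded complex would need only the second kind.

We could conclude that the tail is required to obtain activity from separately purified proteins, but the risk of a folding defect is too substantial to call it catalytically essential. Before fixing the model, we should coexpress and copurify the shortened enzyme with its partner, alongside the complete complex, and compare rates. Near-normal activity would be strong grounds for omitting the tail. If the shortened complex stays inactive, we should keep the tail in the simulations, while leaving open whether its role is structural or chemical.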